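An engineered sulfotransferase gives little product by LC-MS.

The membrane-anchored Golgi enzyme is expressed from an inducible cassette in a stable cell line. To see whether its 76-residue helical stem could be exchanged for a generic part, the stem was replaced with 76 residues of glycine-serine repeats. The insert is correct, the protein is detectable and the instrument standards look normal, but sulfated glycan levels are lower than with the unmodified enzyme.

The linker may be too long. Equal residue numbers do not ensure equal spacing, as helix rises about 1.5 Å per residue and extended chain about 3.5 Å. Cutting it to almost nothing can also fail. Compare linkers of roughly 4, 40 and 76 residues with the unmodified enzyme, normalizing activity to abundance. The middle size is the likeliest fix, though evidence for any optimum is sparse, so adjust around whichever does best. Judge replaceability from that construct alone: complete recovery means the original sequence is unnecessary for activity in this system.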